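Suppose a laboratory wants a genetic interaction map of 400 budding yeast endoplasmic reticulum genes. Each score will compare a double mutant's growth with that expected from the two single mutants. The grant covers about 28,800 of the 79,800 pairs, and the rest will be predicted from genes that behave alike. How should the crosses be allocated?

Each score belongs to two genes. If a random fraction p of the genes forms a panel crossed against everything, a pair goes unmeasured only when both members lie outside it. The missing fraction is therefore m ≈ (1 − p)², giving p ≈ 1 − √m. Here m is 0.64, so the panel holds 80 genes.

Plan on that panel. In artificially thinned yeast early secretory data, scattering does better with about 40% or less missing, but a panel does better from half upward. Labs do not all get this outcome, so mask a similar dense map both ways at 64%, impute, and correlate predictions with hidden scores over 30 draws.

Why would a panel do better? The cause is unknown. One guess is that recognizing similar genes requires shared measured partners, which dwindle with the square of coverage under scattering, while a panel guarantees a common set. The advantage might instead come from how the imputation method treats sparse profiles.

The comparison works either way. Adopt the panel if it reliably leads, scatter if it trails, and let cost settle a tie.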